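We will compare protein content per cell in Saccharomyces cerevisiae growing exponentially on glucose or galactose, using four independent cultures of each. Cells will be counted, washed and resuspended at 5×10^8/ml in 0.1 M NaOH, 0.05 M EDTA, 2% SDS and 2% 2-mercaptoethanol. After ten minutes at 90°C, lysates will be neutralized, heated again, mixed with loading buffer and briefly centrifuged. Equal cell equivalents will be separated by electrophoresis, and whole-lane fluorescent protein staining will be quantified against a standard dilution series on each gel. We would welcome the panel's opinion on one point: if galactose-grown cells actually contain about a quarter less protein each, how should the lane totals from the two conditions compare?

This extraction works by making the yeast wall permeable. Alkali and mercaptoethanol loosen its disulfide-linked mannoprotein layer, while hot SDS dissolves membranes and solubilizes proteins, which then diffuse out. The glucan shell can remain visibly intact after releasing its contents.

The absence of mechanical breakage raises the question of whether protein is lost with the pellet. To distort this comparison, the retained share would have to be both substantial and different between the two sugars. That is unlikely here. Exponentially growing cells on either sugar have readily permeabilized walls, and two heatings in excess SDS should release the great majority of their protein. What remains, chiefly covalently attached wall protein, is a small share, and any common proportional loss cancels in the ratio.

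The galactose lanes should therefore total about 75% of the glucose lanes. Loading equal cell equivalents preserves the per-cell difference, and the dilution series converts fluorescence to protein amount within the linear range. The design is suitable, and the ratio should be reported with a confidence interval based on the independent cultures.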